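A cellulose chemist would naturally assume that an hour in strong sulfuric acid is enough for any powder. Yet I read that some coarse, clumped grades stay partly undissolved, probably because acid soaks into them slowly. Their glucose reads low under a recipe that serves finer powders well.

Insect anatomists meet something similar. Lipid dye crosses the wall of a whole gland in one species but is kept out in a relative, whose gland looks empty until punctured. In both cases, a treatment trusted on accessible material misses what is harder to reach.

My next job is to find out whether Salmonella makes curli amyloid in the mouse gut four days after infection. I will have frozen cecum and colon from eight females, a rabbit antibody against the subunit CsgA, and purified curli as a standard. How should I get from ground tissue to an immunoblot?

I too need a reagent to reach something buried. Formic acid must break the fibers apart before CsgA can enter a gel, and the customary single treatment comes from cultured bacteria. My acid corresponds to the sulfuric acid or the dye, and tissue debris may correspond to the clumps or the wall, although that shielding is unproven. What is known is that one treatment can leave essentially all detectable tissue curli in the well. I could call a positive mouse negative while my standard looked perfect.

Puncturing and longer soaking don't translate directly, because what works here is three complete rounds of acid and drying. I will boil 50 mg of powder in SDS sample buffer and wash the pellet twice with water. Each round means dispersing it in 500 µL of fresh 90% formic acid in the hood, freezing at −80°C for an hour and lyophilizing for 24 hours. I will load the extract unboiled, transfer with the wells attached, and look for monomer at 15–17 kDa and dimer. Anything with signal only in the well gets further rounds before I score it.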